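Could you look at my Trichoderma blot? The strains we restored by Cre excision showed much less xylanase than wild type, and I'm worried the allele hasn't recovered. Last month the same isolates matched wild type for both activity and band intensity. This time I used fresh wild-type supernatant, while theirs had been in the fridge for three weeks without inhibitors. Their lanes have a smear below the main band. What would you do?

I'd repeat it with fresh supernatants from all the strains. The likeliest explanation is proteolysis in the fridge: Trichoderma secretes plenty of proteases, and a weaker band with a smear beneath it fits three weeks of degradation. The same isolates matched wild type last month, which is good evidence that the allele recovered.

For the repeat:

- Grow wild type and the restored isolates together, using the same spore inoculum, inducing medium and harvest time as last month.
- Clarify the supernatants cold and add 1 mM PMSF plus about 1 µM pepstatin A, since PMSF alone misses the aspartic proteases.
- Assay activity that day, heat a portion in SDS sample buffer straight away, and freeze the rest in single-use aliquots at -80°C.
- Load equal volumes, check that biomass is comparable, and use a total protein stain to check loading and transfer.

Run one old sample beside its fresh counterpart. If only the old one is weak and smeared, you have your answer. Inhibitors won't rescue the stored material, so don't use this blot for quantification.

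If the fresh samples are also smeared, harvest earlier and compare culture pH, which affects protease levels. I'd only revisit the locus by PCR and sequencing if they give clean but consistently weaker bands than wild type.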